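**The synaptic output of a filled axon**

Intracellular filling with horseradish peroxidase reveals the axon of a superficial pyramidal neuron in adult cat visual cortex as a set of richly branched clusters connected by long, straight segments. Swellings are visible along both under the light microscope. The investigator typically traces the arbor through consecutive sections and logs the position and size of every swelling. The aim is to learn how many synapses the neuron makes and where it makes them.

Sort the swellings into those within clusters and those on linking segments, and convert the two counts separately:

Synapses ≈ (1 × cluster swellings) + (0.55 × linking swellings).

The coefficients differ because a cluster bouton nearly always forms a synapse, whereas almost half of linking swellings house mitochondria without any vesicles. An unadjusted count captures the sparser beading of the links but misses this second effect, and so nearly doubles their apparent output. The error matters most for connectivity between clusters and little for totals that clusters dominate.

Report the inclusion threshold, and repeat the calculation with linking coefficients of 0.4 and 0.7. Even this range may be too narrow, as the supporting evidence is sparse. To test the coefficients, select swellings of every counted size in several cells and determine by serial electron microscopy what proportion have vesicles and a postsynaptic density. Other species, ages, cell types and labels require fresh calibration.

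The adjustment implies nothing about synaptic strength, and it should never be applied to boutons already verified as synaptic.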